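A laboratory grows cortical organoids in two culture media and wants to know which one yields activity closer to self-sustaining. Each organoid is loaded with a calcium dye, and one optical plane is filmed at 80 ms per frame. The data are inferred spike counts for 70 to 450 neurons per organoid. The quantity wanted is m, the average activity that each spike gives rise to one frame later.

Begin with the whole network. If each spike yields m successors and outside input adds h, the expected value of A(t+1) is m·A(t) + h. Iterating shows that the slope of A(t+k) on A(t) is m^k.

Now detect each spike independently with probability p. Every lagged covariance is multiplied by p², while the variance changes by a factor unrelated to lag. The slopes become r_k = b·m^k, with all the loss absorbed in b. This is why multistep regression tolerates subsampling.

Imaging violates that assumption, because the same neurons are always seen and their spikes are summed within slow frames. The loss need no longer be a constant factor. The algebra does not give the error, but its direction is downward, and it can be severe below roughly 100 neurons. That threshold is model dependent, so the dependence must be measured.

1. Sum the spikes and fit r_k over common lags spanning several τ = −Δt/ln(m), where Δt is the frame interval.
2. Also fit an exponential with an offset, and a line. Reject a recording as nonstationary if the offset more than halves the squared residual, the two τ values differ by more than twice the smaller, or the line beats the plain exponential.
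3. Refit many random subsets at several sizes, and plot m against count for each organoid.
4. Blind to medium, choose one count where the curves level off, provisionally at least 125. Exclude smaller recordings and tally them by medium. A tiny common count fails because the bias also depends on the true m.
5. Average repeated draws at that count, treating the result as a probable lower bound.
6. Convert any differing frame intervals with m_ref = m^(Δt_ref/Δt).
7. Confirm that shuffling time flattens r_k to about zero. Since matching is a reasoned but untested precaution, repeat the comparison at other counts, including one that restores excluded organoids.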